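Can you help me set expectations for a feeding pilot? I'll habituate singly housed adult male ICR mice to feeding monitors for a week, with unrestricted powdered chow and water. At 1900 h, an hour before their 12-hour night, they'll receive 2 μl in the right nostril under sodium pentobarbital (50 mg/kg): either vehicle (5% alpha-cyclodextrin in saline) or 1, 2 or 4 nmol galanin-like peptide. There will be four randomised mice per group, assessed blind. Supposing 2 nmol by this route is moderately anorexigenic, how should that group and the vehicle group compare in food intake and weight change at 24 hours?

The 2 nmol group should eat less over 24 hours and gain less, or lose more, weight than the vehicle group. As rough planning figures, vehicle mice might eat 4 to 5 g and stay within about half a gram of their starting weight. A moderate effect of 20 to 30% would put treated mice about 1 to 1.5 g lower in intake, with a weight change perhaps 0.3 to 1 g below controls, partly from reduced gut contents and water.

The pentobarbital deserves a thought because you give it just before the main feeding period. To hide the peptide's effect, it would have to suppress eating in controls for much of the night. At 50 mg/kg, mice usually sleep for roughly an hour or two and are groggy for a while afterwards, which leaves most of the 12-hour dark period for feeding. Both groups also receive the same anaesthetic and cyclodextrin. Expect a slow start on all the monitors and perhaps slightly lower totals than during habituation, with the cumulative curves separating once feeding resumes.

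With four mice per group, the size of the difference will be imprecise. If the standard deviation of intake is roughly 0.6 g, a 1 g difference has a standard error of about 0.4 g. You should therefore expect lower means at 2 nmol, possibly with overlapping individuals and without statistical significance, and use the pilot to help size the main study.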